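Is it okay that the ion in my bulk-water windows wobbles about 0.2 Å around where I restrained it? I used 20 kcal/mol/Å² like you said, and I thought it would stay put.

Yes, that's just what it should do. A harmonic restraint is a spring, and thermal motion keeps the ion moving around its center. In bulk water, the expected standard deviation along the restrained coordinate is the square root of kT/k. With kT about 0.6 kcal/mol at room temperature and k at 20 kcal/mol/Å², that gives 0.17 Å, right about what you see. Occasional excursions to 0.5 Å are normal too.

Umbrella sampling needs that wobble, because WHAM or MBAR joins neighboring windows through the positions they both visit. With your spring, a spacing of about 0.5 Å usually works. Plot the histograms together, and add a window wherever neighbors barely overlap. Near a binding site or barrier, expect the average position to shift off center as well, since that shift reflects the force you're measuring.

When you run the analysis, make sure the force constant follows the same convention in both programs. Some write the energy as ½k times the squared displacement, while others omit the half, and mixing them up distorts the profile. Otherwise, keep your settings and carry on.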